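Certain clock neurons in the fly contain the peptide sNPF, yet a genetic driver named after it seldom lights them up, even with a strong reporter. The driver possibly lacks some of the gene's control sequences. An independent stain is needed to find these cells.

Similarly, when cultured cells receive three premixed plasmids, many that express one fail to show all three. Nobody knows why, and each plasmid needs its own readout. In both cases, a proxy's agreement with its target must be counted cell by cell.

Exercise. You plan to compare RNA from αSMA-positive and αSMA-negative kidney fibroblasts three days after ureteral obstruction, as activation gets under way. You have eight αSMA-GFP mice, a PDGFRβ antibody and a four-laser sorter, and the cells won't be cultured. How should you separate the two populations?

Solution. Sorting on GFP would assume that a stand-in covers the whole class. Where it doesn't, unmarked members dilute the comparison. Activated fibroblasts could go unseen like the clock neurons, and GFP, like one plasmid, may say little about its partner. You would then underestimate activation.

For kidney this is only a suspicion. In infarcted heart, the reporter misses about 80% of αSMA-positive cells on day 4 despite nearly 90% purity, probably through lag. Both measures top 90% on day 10, so timing may offer a remedy here too.

Co-stain GFP and αSMA in day 3 kidney fibroblasts, adding a marker to exclude mural cells, which also carry PDGFRβ and may account for most αSMA this early. Sort on GFP only if sensitivity and purity exceed 90% and under 10% of dark cells contain αSMA, which are reasonable working limits. Otherwise, validate a later day, or sort fixed cells on the antibody after checking that their RNA survives.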